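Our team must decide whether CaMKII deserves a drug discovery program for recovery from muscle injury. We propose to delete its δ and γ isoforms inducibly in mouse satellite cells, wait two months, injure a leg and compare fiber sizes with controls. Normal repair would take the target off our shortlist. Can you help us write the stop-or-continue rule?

Make verified protein loss a condition of stopping. Resting satellite cells can still contain CaMKII three months after tamoxifen, so your present rule could discard a target that was never removed.

1. Sort satellite cells from uninjured and once-regenerated legs of the same knockouts, with controls alongside. Assay recombination and protein without culturing.
2. Correct inefficient deletion or impure sorts.
3. If protein remains despite good recombination and drops only after repair, try a preparatory injury first. Allow eight weeks, check depletion, fiber size and Pax7-positive cell counts in a separate cohort, then reinjure and measure fiber area at day 14.
4. Run a single-injury arm for comparison, with identically treated Cre-negative floxed and Cre-only controls.

In young females, expect gastrocnemius fibers about 10–15% smaller after reinjury, and power the decision accordingly. Both fibers and satellite cells then contain knockout nuclei, so this will not identify which cell a drug should reach.

Count normal repair against the target only when the protein was absent and your confidence interval excludes a deficit that large.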